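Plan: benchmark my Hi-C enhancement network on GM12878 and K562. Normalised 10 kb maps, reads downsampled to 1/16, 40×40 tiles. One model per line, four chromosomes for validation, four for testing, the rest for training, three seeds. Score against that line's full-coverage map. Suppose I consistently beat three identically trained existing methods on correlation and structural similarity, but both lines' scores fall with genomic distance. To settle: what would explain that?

Enhancement networks and structural similarity come from work on photographs, where signal quality is broadly comparable across the frame and the reference is nearly noiseless. Hi-C maps have neither property. Contact frequency falls roughly inversely with genomic separation, so a pixel at 1 Mb has around a tenth of the reads of one at 100 kb. As a rough illustration, 160 reads become ten after downsampling, with about 30% counting noise, whereas 16 become one, with about 100%. Normalisation rescales these values but cannot restore information. The full-coverage target also gets noisier with distance, lowering the score that even a perfect prediction of the underlying contacts could achieve.

Limited context is a possible alternative, since each tile spans only 400 kb on a side and distant tiles omit the intervening domain structure. That may contribute, but distant pixels also have less strong structure to recover, and the large loss of counts is sufficient to produce the trend. Overfitting or a peculiarity of one line is a poor explanation, because testing uses held-out chromosomes and the decline appears in both separately trained models.

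The likeliest explanation is therefore the ordinary fall in signal-to-noise ratio as contacts become sparse, affecting both input and reference. The comparison methods should decline too, and the advantage over them stands because all face the same data. Reporting scores by distance, alongside the unenhanced input and agreement between independent halves of the full data, would show how closely the decline follows sampling noise.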